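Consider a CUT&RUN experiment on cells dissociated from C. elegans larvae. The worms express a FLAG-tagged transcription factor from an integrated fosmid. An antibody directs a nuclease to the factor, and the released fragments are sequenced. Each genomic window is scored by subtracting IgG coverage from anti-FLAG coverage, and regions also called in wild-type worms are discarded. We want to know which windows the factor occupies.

Fosmid fragments map to the clone's native locus, multiplying coverage there by c = (native copies + added copies) / native copies. An unbound window with backgrounds a and b therefore scores ca − cb = c(a − b). It passes threshold T whenever a − b exceeds T/c, a lower bar across the entire clone. Wild-type worms have c = 1, so those calls can survive that control.

This model is untested, so look for crowding between the clone's ends. Exclude that whole interval by default, derive the motif elsewhere, and readmit single peaks only on independent evidence, such as a summit motif rare in random local windows.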